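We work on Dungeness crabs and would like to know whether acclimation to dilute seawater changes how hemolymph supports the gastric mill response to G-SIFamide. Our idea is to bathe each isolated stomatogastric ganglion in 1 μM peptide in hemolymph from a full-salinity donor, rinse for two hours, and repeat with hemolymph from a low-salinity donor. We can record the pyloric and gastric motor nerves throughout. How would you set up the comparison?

You could end up blaming low salinity for a weak response caused by your first application. In Cancer borealis, G-SIFamide in hemolymph depresses subsequent gastric mill activation for hours while pyloric acceleration persists.

Assign each ganglion randomly to one donor group and expose it once. Compare rhythmic fractions across ganglia, using inferior cardiac bursts of a second or longer with pyloric interruptions, without requiring strict gastric alternation.

Your species may differ, so confirm that pattern. Reuse ganglia only if a pilot repeating your strongest treatment after washing reproduces the gastric mill response itself.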